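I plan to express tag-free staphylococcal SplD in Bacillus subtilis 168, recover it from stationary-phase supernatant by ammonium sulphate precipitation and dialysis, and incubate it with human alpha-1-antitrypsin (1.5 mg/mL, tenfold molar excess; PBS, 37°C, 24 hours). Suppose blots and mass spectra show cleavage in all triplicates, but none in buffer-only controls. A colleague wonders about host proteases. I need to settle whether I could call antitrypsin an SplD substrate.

My colleague's concern is serious. Strain 168 secretes several proteases in stationary phase, including subtilisin and the metalloprotease NprE. Ammonium sulphate will concentrate them along with SplD, and dialysis will retain them. Antitrypsin's exposed reactive loop is readily cut by many proteases, and it does not inhibit metalloproteases, so a tenfold excess offers little protection. Over 24 hours, even traces could give substantial cleavage.

Buffer controls only show that antitrypsin is stable alone. Triplicates share the contaminants, and mass spectra locate the cut without identifying the enzyme responsible.

I should process empty-vector and catalytic serine-to-alanine SplD cultures identically and test them alongside the active preparation. I should also purify SplD chromatographically, ideally from a protease-deficient host such as WB800, and run a time course. Cleavage that tracks SplD through purification and disappears with the inactive mutant would support the assignment.

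As planned, I could not call antitrypsin an SplD substrate. I could only say that something in the concentrated supernatant cleaves it.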